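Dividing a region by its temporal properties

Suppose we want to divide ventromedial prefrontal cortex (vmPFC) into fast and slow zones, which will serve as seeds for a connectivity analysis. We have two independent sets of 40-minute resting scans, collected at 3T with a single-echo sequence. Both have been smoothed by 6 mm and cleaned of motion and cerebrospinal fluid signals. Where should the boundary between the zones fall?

The usual approach is to cluster voxels by autocorrelation decay time, but the resulting boundary may simply trace signal loss near the sinuses. In smoothed data, poor signal can behave like slow noise and lengthen decay, even after nuisance regression. Signal quality may account for around half the map's variance, so adjust before clustering.

First compute each voxel's temporal signal-to-noise ratio (tSNR), dividing its mean, taken before denoising, by its temporal standard deviation. Fit its autocorrelation out to about 100 seconds with A(t) = a·exp(−bt) + c. The time to reach 0.1 is ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1, which never cross.

Next, regress decay time on tSNR separately in each dataset and correlate the two residual maps. Draw zones only from residual structure that replicates. Even those zones are not necessarily neural, because artifacts tied to anatomy also repeat.

The relationship is not consistent across laboratories, so plot decay against tSNR to establish its direction and strength in your own scans.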